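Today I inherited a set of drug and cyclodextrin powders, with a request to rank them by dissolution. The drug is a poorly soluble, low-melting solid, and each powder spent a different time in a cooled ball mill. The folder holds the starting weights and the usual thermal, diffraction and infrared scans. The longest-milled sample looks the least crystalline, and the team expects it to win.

A quick ranking could mistake missing drug for poor dissolution. If I weigh by recipe, a powder that has lost a third of its drug can never exceed about two-thirds release. The scans won't warn me, because degradation can resemble complexation, and cooling doesn't stop local heating and shear where the balls strike.

So I'll begin with HPLC on several portions of each powder, plus an unmilled mixture to test my extraction. Intact drug divided by powder mass gives the real loading, which I'll compare with the recipe after allowing for moisture. Low values call for longer extraction and mill rinses, from a repeat run if necessary.

Then I'll weigh out dose divided by real loading, and confirm afterward that dissolved and leftover drug add up. If content falls badly with milling time, I'll propose spray-drying, freeze-drying or gentler milling, each judged by recovery. I have little basis for predicting this particular drug's behavior. It may be robust, and the assay will tell me.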